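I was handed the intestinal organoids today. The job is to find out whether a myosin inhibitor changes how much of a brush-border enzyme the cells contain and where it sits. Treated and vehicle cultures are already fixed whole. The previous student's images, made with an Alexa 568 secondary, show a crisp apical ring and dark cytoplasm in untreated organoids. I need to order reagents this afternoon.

With control cytoplasm dark, I couldn't see the drug empty it, and residual delivery might preserve the ring. I need more sensitivity, so I'll apply biotinylated secondary, then avidin-biotin-peroxidase complex, then fluorescent tyramide. I'll titrate on vehicle organoids until cytoplasm exceeds background without plateauing, and develop both groups identically. Enzyme-deficient organoids and a no-primary well will tell me whether that signal is real. A parallel Alexa set will cover the ring and show whether amplifying helps this untested target. The response is nonlinear, so I won't calculate fold changes.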